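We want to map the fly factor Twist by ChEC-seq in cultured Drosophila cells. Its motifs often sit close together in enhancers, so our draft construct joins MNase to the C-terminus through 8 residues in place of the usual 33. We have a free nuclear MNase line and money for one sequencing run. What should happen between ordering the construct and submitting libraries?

Order a 33-residue version too, with its triple FLAG tag intact, and treat it as your default. In budding yeast, an 8-residue linker can leave a factor with no detectable cleavage even though its long fusion cuts strongly. Whether fly proteins behave this way is unknown, and going straight to libraries would stake your only run on it.

Verify the constructs by sequencing, and make sure free MNase is expressed at least as highly as the fusions. Permeabilise all three lines, add calcium chloride to 2 mM, and compare their DNA on a gel from samples taken before and 2.5 minutes after calcium.

If both fusions smear more than free MNase, you may sequence either. If only one does, choose that one. If neither does, check expression, permeabilisation and longer digestion, and then try tagging the N-terminus.

Any claim that the short linker separates neighbouring motifs better needs sequenced profiles from both fusions. If you can build only one Twist line, change the order to 33 residues.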